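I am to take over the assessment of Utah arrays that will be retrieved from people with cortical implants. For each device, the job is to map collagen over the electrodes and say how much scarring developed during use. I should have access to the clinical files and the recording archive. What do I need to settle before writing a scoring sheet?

My sheet can't equate collagen with scar. Tips retrieved from human cortex can carry the original pia, and both tissues produce second-harmonic signal. Vessel paths give me a way to recognise the pia, so I need the photograph of the cortex before insertion, and I need the devices left uncleaned.

I'll collect second-harmonic images from the side and facing the tips, exciting at 920 nm and detecting near 460 nm, with tiles overlapping by 10%. After tracing the vessels, I'll lay them and the electrode grid over the photograph. Agreement means pia is present, possibly alongside scar. Finding no vessels leaves the origin open.

For matched electrodes, I'll also plot spike amplitude through the final session. Large spikes would weigh against the tips never having entered cortex. If they last until just before explantation, displacement during removal gains support. Otherwise I'll leave the timing unsettled, since an array could back out while implanted.

The sheet will have two tissue categories: containing native pia, and collagen-rich adherent tissue of undetermined origin.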